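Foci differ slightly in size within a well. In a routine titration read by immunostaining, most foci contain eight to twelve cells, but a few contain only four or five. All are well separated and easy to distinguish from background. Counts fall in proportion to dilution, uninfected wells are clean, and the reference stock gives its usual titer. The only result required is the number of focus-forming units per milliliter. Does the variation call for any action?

No action is needed. A few foci of four or five cells among others of eight to twelve is ordinary variation. Infection doesn't begin at exactly the same moment in every cell, and cells differ in how much virus they make and how readily they pass it to their neighbors.

The titer depends on the number of foci, and each one represents one infectious unit whatever its size. Your checks also cover the things that matter: good separation makes the counts reliable, proportionality with dilution shows that you are in a usable range, clean uninfected wells support specific staining, and the reference stock shows that the assay is performing as usual.

Count the small foci along with the large ones, using the same rule for samples and reference, since leaving them out would underestimate the titer. Divide the mean count per well by the inoculum volume in milliliters and by the dilution, then report the result as usual. For example, 50 foci from 0.1 mL of a 1 in 10,000 dilution gives 5 × 10^6 focus-forming units per milliliter.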